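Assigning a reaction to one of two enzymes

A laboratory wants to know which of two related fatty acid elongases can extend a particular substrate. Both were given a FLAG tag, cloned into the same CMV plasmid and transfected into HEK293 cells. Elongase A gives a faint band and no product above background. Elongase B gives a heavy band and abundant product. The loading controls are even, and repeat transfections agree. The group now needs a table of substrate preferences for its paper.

An entry of "inactive" requires that enough enzyme was present to assay, so the faint band must be dealt with first. Sharing a plasmid does not cancel its influence. A vector can restrict one coding sequence far more than its relative, and a large gap may disappear in another backbone. Repeats and loading controls cannot expose this, because every repeat uses the same pairing of vector and insert.

1. Compare plasmid maps between the promoter and start codon, and select a second vector with a different 5′ untranslated region. Transfer both elongases into it, preserving their tags and Kozak sequences. This is the decisive step.
2. Transfect all four constructs in parallel, using at least two preparations of each plasmid. Blot serial dilutions of lysate to establish that faint and heavy bands are both measurable.
3. Normalize FLAG to loading and calculate R = A signal / B signal within each vector. Compare the ratios across independent experiments.
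4. If R shifts, report that relative expression depends on the vector. If it nears one, neither enzyme should be called inherently poorly expressed. A persistent gap makes an intrinsic cause more plausible and justifies measuring mRNA and turnover.
5. Assay activity at matched, measured enzyme levels, even if each enzyme needs its own vector. Subtract the product formed by control cells, and confirm specificity with a catalytically dead mutant that expresses normally.

Build the table from those assays. Elongase A may show activity once it is plentiful, although B could still be much the better catalyst.

The evidence for this vector effect is narrow, and its frequency and mechanism are unsettled, so each pair needs its own test. Until then, name the plasmid and cells, state that A's low level may depend on the construct, and list its substrate preference as undetermined.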